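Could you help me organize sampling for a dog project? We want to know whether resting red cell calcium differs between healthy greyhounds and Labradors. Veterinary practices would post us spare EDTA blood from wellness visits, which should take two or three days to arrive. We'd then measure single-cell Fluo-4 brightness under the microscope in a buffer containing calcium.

Each brightness value will reflect the cell's calcium, the dye it holds, and whatever the journey did to both. In healthy human blood, room-temperature storage in EDTA or heparin raises that value within three days. How much of the increase is really calcium is unsettled. Findings also vary between laboratories, and in dogs this is something to test for.

1. Plan on dedicated citrate-phosphate-dextrose-adenine (CPDA) tubes instead of leftovers. Fill to the mark, transport at 4°C, and image within 72 hours.
2. Before recruiting, store CPDA and heparin blood from several dogs of each breed at 4°C and 22°C for three days, with intermittent shaking.
3. Image these beside new heparin draws from the same dogs, using one session and one staining protocol.
4. Require near-fresh hemolysis and a signal change, including its spread, well below the breed difference you care about.

Adopt chilled CPDA if it qualifies in both breeds, or otherwise a condition that does. If nothing qualifies, have the dogs sampled near your microscope.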